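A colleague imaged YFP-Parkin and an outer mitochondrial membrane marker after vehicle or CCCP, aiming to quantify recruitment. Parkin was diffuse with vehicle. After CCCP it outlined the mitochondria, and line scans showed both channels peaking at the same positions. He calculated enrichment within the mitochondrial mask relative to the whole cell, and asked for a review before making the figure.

His analysis is appropriate. Mask-based measurements underestimate recruitment when a protein accumulates next to an organelle, as vesicle-borne proteins can, because the arriving signal falls outside the measured pixels. Here the line scans put recruited Parkin at the same positions as the marker, and the vehicle cells have no neighboring puncta to overlook. The mask therefore captures the signal of interest. He should keep dividing mean mitochondrial intensity by mean cellular intensity, average the cells within each independent experiment, and compare treatments as planned.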